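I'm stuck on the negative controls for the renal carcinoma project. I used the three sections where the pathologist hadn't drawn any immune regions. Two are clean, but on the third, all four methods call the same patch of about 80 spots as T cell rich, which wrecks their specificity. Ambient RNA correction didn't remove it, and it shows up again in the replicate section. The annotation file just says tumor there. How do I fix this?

That patch is probably a real T cell infiltrate, so the thing to fix is your negative label. Four methods agree, it survives ambient correction, and it recurs in the replicate. Renal carcinomas are often heavily infiltrated, and a pathologist's outlines can omit whole dense infiltrates, so a section with none drawn is still unverified.

Start with the raw counts, since the methods could share a reference error. Plot CD3D, CD3E, TRAC, CD2 and CD8A, and compare the patch with nearby tumor at similar sequencing depth. Several rising together is good evidence of T cells. Add MS4A1, CXCL13 and CCL19 to look for a tertiary lymphoid structure.

Then shuffle spot-sized H&E crops from the patch with an equal number of random spots and some annotated positives from other sections. Have a second pathologist grade lymphocyte density as low, middle or high, blind to group and predictions. Grades above the random spots and resembling the positives indicate an omission. If the morphology is ambiguous, CD3 immunohistochemistry on an adjacent section is the best tiebreaker.

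If T cells are confirmed, relabel the confirmed spots, or mask the patch with a margin of one or two spots. Apply the same review to the two clean sections, and report specificity under both the original and revised labels. If you can't get confirmation, mark it as uncertain and show results with and without it, since agreement among the methods being tested can't serve as their ground truth.

If the T cell markers are absent, check which genes drive the calls. A shared reference that lacks a matching tumor state can push interferon or stress expression into the T cell estimate. Add that state or remove those genes from the signatures, then rerun.

For the next round, define negatives as regions explicitly reviewed as lymphocyte poor, ideally by CD3 staining, because whole renal tumor sections are rarely free of T cells.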